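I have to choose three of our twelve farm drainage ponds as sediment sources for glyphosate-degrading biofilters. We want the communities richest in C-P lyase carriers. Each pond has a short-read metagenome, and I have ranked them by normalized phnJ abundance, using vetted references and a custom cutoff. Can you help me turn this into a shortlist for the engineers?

Hold the shortlist until two partner genes back it up. Vetting and custom cutoffs can leave phnJ around ten times higher than an indispensable partner, and can even leave the two ordering sites in opposite ways. Your top pond might simply be rich in proteins that resemble PhnJ over one read's length.

Add phnI and phnM, checking in reference genomes that they accompany phnJ and in how many copies. Score each gene as hits per unit length per copy, divided by the mean hits per unit length of several universal single-copy genes.

Within a pond, the scores should match to about the counting error and single-copy scatter, and their best hits should come from the same taxa. Remove lineages lacking support from all subunits, rescore, and rank the ponds once per gene. Choose those that stay high on all three lists.

For unresolved ponds, give the engineers every score and work provisionally from the lower, taxonomically reasonable ones. The cause of a gap is uncertain, because missing references also lower counts, so check surplus reads against a general protein database. Then confirm glyphosate removal in sediment incubations, since genes show only potential.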